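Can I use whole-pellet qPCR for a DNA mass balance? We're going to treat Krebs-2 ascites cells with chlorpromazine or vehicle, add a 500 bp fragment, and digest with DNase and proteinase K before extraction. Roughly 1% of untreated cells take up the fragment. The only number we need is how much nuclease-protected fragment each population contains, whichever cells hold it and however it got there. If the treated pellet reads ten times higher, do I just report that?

Yes, report it. The assay measures exactly the quantity that you have asked for.

People get into trouble with this setup when they use it to identify an entry route. With so few tumor cells taking up DNA, some inhibitors push the digested samples' signal up about 5- to 30-fold, and the drugs involved depend on the cell type. A contribution from a small share of the other cells could mask complete inhibition in the usual ones. Someone studying pathways would have to check leakage and leave an unexplained increase unassigned.

You say, though, that it makes no difference which cells hold the fragment or how it arrived. Every protected copy belongs in your balance, whatever the reason for the increase, so you need no additional experiment.

Run fragment-specific primers and a genomic reference with your normal standard curves. Calculate total copies from the fraction of the extract loaded, and use copies per genome to compare the populations. If the ratio is ten, state that the chlorpromazine-treated population contains ten times as much nuclease-protected fragment per genome.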